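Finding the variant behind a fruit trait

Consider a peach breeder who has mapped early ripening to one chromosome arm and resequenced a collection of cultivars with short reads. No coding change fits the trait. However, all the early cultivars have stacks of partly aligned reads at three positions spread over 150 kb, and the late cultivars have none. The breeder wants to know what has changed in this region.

Most analysts would first connect the three positions into a complex rearrangement. Yet a single insertion could produce them all. When the reference lacks a segment, the aligner may put its reads wherever a short repeat matches, trimming off the rest. The trimming always starts where the resemblance stops, and only trees with the segment supply such reads. Precision and association thus say little about location.

Treat the three positions as candidates. Search the aligned and trimmed parts of the reads against the genome, looking for a shared repeat or tails with no match. Then do the decisive experiment, which is to amplify across each position separately and read the products with long reads. Use early and late trees, preferably homozygous, and allow for unexpectedly large products.

Correct the new allele with short reads, place it in the reference according to its flanks, and realign the collection. If it is the whole explanation, all three stacks disappear, including those far from the edit. A surviving stack suggests faulty assembly or another variant. Many stacks are true breakpoints, and how often they mislead is unknown.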